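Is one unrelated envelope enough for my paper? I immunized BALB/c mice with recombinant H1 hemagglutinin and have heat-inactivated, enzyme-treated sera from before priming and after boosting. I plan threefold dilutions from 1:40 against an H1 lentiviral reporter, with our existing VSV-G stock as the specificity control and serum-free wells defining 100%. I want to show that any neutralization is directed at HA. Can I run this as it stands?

**Best answer:** Yes, go ahead. VSV-G becomes a doubtful control with ferret sera, which can inhibit it nonspecifically even after heating and receptor-destroying enzyme. Your sera come from mice, for which it is a reasonable choice, so there is no need to obtain another envelope.

Subtract background and express each virus relative to its own serum-free wells. As usual, confirm on the first plate that VSV-G stays near 100% across the dilutions. If it does, H1 inhibition that appears only after immunization supports HA-directed neutralization.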